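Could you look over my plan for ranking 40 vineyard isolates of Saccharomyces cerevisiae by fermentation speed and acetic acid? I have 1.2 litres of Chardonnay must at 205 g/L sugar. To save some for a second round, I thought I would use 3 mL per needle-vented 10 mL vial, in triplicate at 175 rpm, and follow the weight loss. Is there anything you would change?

Raise the fill to 5 mL and take the vials off the shaker. That is the most repeatable arrangement tested, and your screen will need only 600 mL.

Agitation widens the gaps between replicates, probably through oxygen uptake. At 5 mL it tends to reduce acetic acid, but at your 3 mL, expect acetic acid and acetaldehyde far above anything normal for wine. Your average CO2 curves could meanwhile look just like a shaken bioreactor's.

Inoculate filtered must at 2 × 10⁶ viable cells/mL, vent with 26G needles and hold at 24 °C. Weigh two or three times a day, and compare acetic acid once sugar is under 1.5 g/L.

Labs have not all seen the same thing, so spend 240 mL on a check first. Run four isolates with six 5 mL vials each, with and without shaking. Calculate each trait's coefficient of variation (100 × SD / mean) per isolate, average over isolates, and total kinetics and metabolites separately. Adopt whichever condition scores lower.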